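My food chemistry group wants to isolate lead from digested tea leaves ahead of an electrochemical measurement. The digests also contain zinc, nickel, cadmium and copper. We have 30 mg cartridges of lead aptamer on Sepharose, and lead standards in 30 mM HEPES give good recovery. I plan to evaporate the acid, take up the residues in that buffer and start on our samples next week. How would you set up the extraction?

Take up the residues in 5 mM MgCl₂ instead, confirm pH 6.0, and wash the loaded cartridges with 5 mL of the same solution. HEPES leaves the DNA and support free to pick up divalent metals in general, so your lead would arrive with unwanted metals despite good recovery. The magnesium medium suppresses much of that binding.

Condition with 5 mL and load 1 mL, keeping everything through the wash at 4 °C. Then elute at room temperature with 1 mM EDTA at pH 6.0, letting each of three 250 µL portions stand for seven minutes. Check that your electrode method tolerates EDTA.

Evidence for these conditions is narrow, and tea brings its own salts, especially potassium. Run a spiked digest through both aptamer and poly-T cartridges, following every metal through all fractions. Aim for lead recoveries near 80% and 10% respectively, with under 15% of the zinc, nickel and cadmium carried over. A high control calls for more washing or a rethink of the medium. Copper will accompany the lead, so deal with it separately.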